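A total overstates any one ingredient when others contribute to it. Microbiologists, for example, estimate how much protein bacteria inject into cells by digesting everything outside and measuring what survives. Protein in engulfed bacteria survives too, so cells that seem to receive more injections may just swallow more bacteria. Surviving a treatment says little about how something came to be protected.

**Exercise**

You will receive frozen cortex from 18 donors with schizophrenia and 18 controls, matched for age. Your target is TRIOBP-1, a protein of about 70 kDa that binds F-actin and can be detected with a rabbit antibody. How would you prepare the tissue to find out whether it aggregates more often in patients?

**Solution**

Aggregates are usually isolated as whatever resists extraction, but this target also attaches to something large when healthy. Where two populations withstand a treatment, both get counted. Here the washes correspond to the digestion, and actin-bound protein probably corresponds to the contents of the engulfed bacteria. It would inflate the apparent aggregate, and its loss could hide a real gain.

A mild TRIOBP-1 pellet, even after high salt and 0.2% sarkosyl, may be mainly functional protein. On limited evidence, its signal can halve in tissue where aggregates are more common.

Therefore use a harsher preparation, at 0–4 °C. Extract twice in 0.5% Triton, spinning at 20,000 × g. Continue with two washes in 1.6 M sucrose with Triton, 16 hours in 1 M NaCl with DNase, a DNase-free wash, and two washes in 0.5% sarkosyl, spinning each at 130,000 × g for 45 minutes. Before comparing donors, show on pilot tissue that the final pellet lacks detectable actin and retains a known aggregate.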